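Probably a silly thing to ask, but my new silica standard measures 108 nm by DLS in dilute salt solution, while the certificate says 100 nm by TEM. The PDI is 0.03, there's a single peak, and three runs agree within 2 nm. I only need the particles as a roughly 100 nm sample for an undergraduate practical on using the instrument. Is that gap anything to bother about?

No, that gap is normal, and the particles are well suited to your practical. A PDI of 0.03, a single peak and repeats within 2 nm are what you'd hope for from a clean, well-dispersed standard.

The two methods measure slightly different things. TEM sizes dried particles in a vacuum, where silica can shrink a little, and usually gives a number average. DLS gives the hydrodynamic diameter, which includes the thin layer of liquid moving with the particle, and is weighted towards the larger particles because they scatter more light. A result several percent above the TEM value is therefore expected.

For the class, keep the dilution and salt concentration you've just used, allow a couple of minutes for the temperature to settle, and have students take three runs. Filter the salt solution and make the dilution fresh on the day, since dust is the likeliest source of odd results. Put "about 108 nm by DLS" in the demonstrators' notes, then give students the certificate and ask them to explain the difference. It makes a good discussion question.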